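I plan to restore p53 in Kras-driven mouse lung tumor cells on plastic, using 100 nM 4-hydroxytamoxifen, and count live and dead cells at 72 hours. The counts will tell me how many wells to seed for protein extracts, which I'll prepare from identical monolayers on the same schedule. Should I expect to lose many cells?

Sheltered tests can understate damage, as when weakened zebrafish muscle looks sound until warming sets the larvae swimming. Likewise, plastic can hide p53-driven apoptosis that appears in Matrigel and tumors. The evidence across labs is inconsistent, so claims about tumors need checking in both formats.

That error requires the test to lack something present in the setting you want to predict. Yours lacks nothing, because you are using monolayers to predict identical monolayers.

Go ahead on plastic. You will probably see little death, though arrest should leave fewer cells than in vehicle wells. Divide the number of cells you need by the live count per treated well, and seed accordingly.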